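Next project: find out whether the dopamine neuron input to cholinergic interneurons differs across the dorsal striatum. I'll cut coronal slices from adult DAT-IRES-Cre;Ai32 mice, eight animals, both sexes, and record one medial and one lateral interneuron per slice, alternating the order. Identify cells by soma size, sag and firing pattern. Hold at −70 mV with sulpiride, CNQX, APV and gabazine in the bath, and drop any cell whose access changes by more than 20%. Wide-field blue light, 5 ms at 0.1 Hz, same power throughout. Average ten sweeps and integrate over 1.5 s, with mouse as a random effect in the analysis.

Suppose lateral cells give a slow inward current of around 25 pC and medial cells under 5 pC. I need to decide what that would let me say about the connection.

My electrode reports net charge caused by whatever the light excites, so I first ask what carries channelrhodopsin. Ai32 permanently marks any cell that has expressed Cre, including some outside the midbrain dopamine groups. To explain a 20 pC difference, though, those cells would need a substantial, laterally biased striatal projection. Labelled fibres here are overwhelmingly dopaminergic, so that is unlikely. Without a dopamine neuron input, I would expect almost flat traces, while channelrhodopsin in the recorded cell would give an immediate photocurrent.

Could I be missing a medial connection? Paired cells, alternating order and fixed illumination make a fivefold technical difference unlikely. However, sulpiride removes D2 inhibition, and CNQX and APV remove fast glutamatergic excitation. That usefully isolates the slow inward component, but a small medial response can coexist with a strong input of another kind.

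I could say that dopamine neuron stimulation evokes at least roughly five times more slow inward charge in lateral than medial cholinergic interneurons, independently of D2, ionotropic glutamate and GABA-A receptors. That is a real regional difference in the functional connection. Naming the transmitter would take D1/D5 and group I metabotropic glutamate antagonists, since these axons can also release glutamate.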